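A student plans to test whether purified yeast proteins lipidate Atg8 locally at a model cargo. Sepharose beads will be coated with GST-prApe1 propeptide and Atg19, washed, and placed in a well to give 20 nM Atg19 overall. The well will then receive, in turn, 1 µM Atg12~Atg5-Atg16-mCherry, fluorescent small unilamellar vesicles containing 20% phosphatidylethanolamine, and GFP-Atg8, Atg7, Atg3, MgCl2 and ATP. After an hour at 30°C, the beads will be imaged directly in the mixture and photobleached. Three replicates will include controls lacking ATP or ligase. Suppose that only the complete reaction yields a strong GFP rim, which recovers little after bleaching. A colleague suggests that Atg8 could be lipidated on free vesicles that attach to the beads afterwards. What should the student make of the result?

Let's ask what bleaching tells us. It is classically used on continuous membranes, where recovery reports diffusion or exchange. Here we have separate vesicles held on a bead. Atg8 on them cannot diffuse between vesicles, so poor recovery means stable attachment, wherever lipidation happened.

Now we count the ligase. With 1 µM complex and 20 nM Atg19, one-to-one binding leaves at least 98% free, and even several sites per receptor leave over 90%. Free ligase is active on these vesicles, so the bead-bound fraction would need a rate advantage of tens of times just to match it. Atg19 also binds Atg8, so a vesicle carrying many copies will stick tightly to the beads. That route needs ATP and ligase, so it passes both controls.

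The colleague's route is therefore likely to contribute much of the rim. The result supports lipidation-dependent accumulation at cargo but doesn't establish local lipidation. We should preload beads with ligase, wash away the excess, and mix them with distinguishable beads carrying Atg19 but no preloaded ligase. Earlier GFP accumulation on the preloaded beads, with mCherry staying put, would support local synthesis. Adding prelipidated vesicles with ATP depleted would test capture directly.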